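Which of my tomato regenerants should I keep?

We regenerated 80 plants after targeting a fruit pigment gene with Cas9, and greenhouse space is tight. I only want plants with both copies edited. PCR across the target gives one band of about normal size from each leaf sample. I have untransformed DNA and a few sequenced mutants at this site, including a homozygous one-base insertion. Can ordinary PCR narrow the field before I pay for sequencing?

Best answer: Yes. Reamplify with a primer matching the unedited cut site and look for missing bands. Calibration matters most, because Taq in the usual 1.5 mM MgCl₂ can amplify one-base indels and even three-base deletions, sending good plants to the compost.

1. Make a 400–500 bp outer product normally. Failures are unscorable, since a bad reaction and a large deletion look alike.

2. Order a 20-base protospacer primer ending just before the PAM or on its first base, which can better reject adjacent insertions. Put a partner of similar Tm 150–200 bp downstream.

3. Run your untransformed and mutant controls on an annealing gradient in ordinary mix, including Tm +4 °C. In plants, 62–65 °C for 16–30 cycles can be enough. Reports conflict, so let your insertion line decide.

4. Alongside that, try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Each 25 µl contains 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product. Hold carryover and dNTPs constant, as dNTPs bind magnesium.

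5. Give this series 95 °C for 1 minute, then 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds, and 72 °C for 40 seconds.

6. Work just above where wild type vanishes, requiring three positive repeats with mutants blank. Look around 0.8–1.0 mM, though that range comes from mice. If the window is impractically tight, try a mismatch-discriminating Taq.

7. Dilute wild type into mutant template to check sensitivity. About 1% can be visible, which helps expose chimeric plants.

8. Screen under standard and selective conditions with untransformed controls. Sequence plants with an outer product but no selective band, since in-frame edits may still work.

The low-magnesium test sees indels touching the five bases before the PAM. More distant ones can look unedited.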